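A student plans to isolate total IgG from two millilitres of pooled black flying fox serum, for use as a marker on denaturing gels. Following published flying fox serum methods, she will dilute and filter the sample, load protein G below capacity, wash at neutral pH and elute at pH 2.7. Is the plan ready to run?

Acid might reduce antigen binding, but a denatured marker needs no such activity. The plan also inherits a preference measured on a mixture, which can mislead when only one component is being handled. Recombinant black flying fox IgG1, for instance, purifies on protein A although serum favours protein G, perhaps because serum contains additional subclasses.

That error requires a shift from the mixture to a selected member, and none occurs here. The student wants total serum IgG, the very material that the published methods describe. Protein G is the better-supported resin for this purpose, so she should load, wash and elute as written, then neutralise and pool the IgG fractions.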